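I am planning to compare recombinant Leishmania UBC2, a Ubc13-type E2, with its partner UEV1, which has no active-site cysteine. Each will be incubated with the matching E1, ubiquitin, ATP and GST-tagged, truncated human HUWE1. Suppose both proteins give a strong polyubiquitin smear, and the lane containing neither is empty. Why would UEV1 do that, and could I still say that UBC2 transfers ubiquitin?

An empty no-E2 lane shows only that something in the omitted preparation was needed, whether its chemistry, its binding surface or a contaminant. This HUWE1 fragment can make polyubiquitin with UEV1, although UEV1 cannot carry ubiquitin.

The reason is unknown, and the evidence is thin. Truncation or contact with UEV1 might let the ligase accept ubiquitin straight from E1, or a preparation might contain a trace of active E2.

For UBC2, the decisive comparison is with its catalytic cysteine-to-alanine mutant, folded, purified separately and used at the same concentration. Also confirm that UBC2 forms a reducible ubiquitin adduct with UEV1 and ligase absent.

Then try BIRC2 or RNF8, which can tell an active E2 from a variant. Run these with and without UEV1, inspecting monoubiquitination and free chains. With these particular proteins, adding UEV1 can remove the smear and increase di-ubiquitin, an isolated and unexplained effect.

If the mutant also smears, fresh preparations or full-length ligase are worth trying first, though neither is a proven fix. Claim transfer only where UBC2 charges and gives product that its mutant does not.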